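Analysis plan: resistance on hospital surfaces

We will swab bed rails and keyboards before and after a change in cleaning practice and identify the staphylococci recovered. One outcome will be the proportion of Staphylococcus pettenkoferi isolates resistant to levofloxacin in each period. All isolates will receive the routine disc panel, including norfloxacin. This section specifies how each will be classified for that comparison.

Conventionally, a norfloxacin zone of at least 17 mm would count as excluding levofloxacin resistance, but resistant S. pettenkoferi can pass that screen, leading to an undercount. This is established in European clinical isolates, and we will assume it applies to surface isolates too. Every isolate of this species will therefore have its levofloxacin minimum inhibitory concentration measured by broth microdilution, regardless of zone diameter. The outcome for each period will be the number of isolates with values above 1 mg/L divided by the number tested.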